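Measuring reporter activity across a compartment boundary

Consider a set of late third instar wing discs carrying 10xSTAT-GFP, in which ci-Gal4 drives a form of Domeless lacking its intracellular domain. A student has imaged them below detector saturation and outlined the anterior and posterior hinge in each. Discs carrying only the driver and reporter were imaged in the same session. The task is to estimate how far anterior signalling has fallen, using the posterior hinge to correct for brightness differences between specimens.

An internal reference fails when the treatment changes it. This happens with stat92E or domeless RNAi, because inhibited cells overproduce Unpaired, which escapes and stimulates their neighbours. Here, however, the inhibitor is a truncated receptor that traps the ligand, so the posterior is a reasonable reference. Proceed as planned. Subtract background, divide anterior by posterior intensity in each disc, and divide that ratio by the mean control ratio to allow for normal asymmetry. The result estimates the fraction of anterior reporter activity remaining.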